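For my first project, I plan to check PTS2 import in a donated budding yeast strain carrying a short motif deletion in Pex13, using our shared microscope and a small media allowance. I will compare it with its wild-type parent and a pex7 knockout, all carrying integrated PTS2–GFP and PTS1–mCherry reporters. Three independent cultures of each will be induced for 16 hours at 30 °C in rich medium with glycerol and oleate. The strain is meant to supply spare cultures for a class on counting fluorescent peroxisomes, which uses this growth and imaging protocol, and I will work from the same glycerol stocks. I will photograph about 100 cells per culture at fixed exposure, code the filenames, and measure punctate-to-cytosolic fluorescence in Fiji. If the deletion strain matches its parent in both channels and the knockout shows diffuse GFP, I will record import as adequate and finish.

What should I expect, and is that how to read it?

You should see several to a dozen or more bright spots per parent cell, largely overlapping in the two channels. The pex7 knockout should keep its red spots but show diffuse GFP. The deletion strain is harder to predict without knowing the motif. Pex13 serves both import routes, but part of it helps dock the PTS2 machinery, so normal mCherry with cytosolic GFP is a real possibility that your comparison would catch.

One worry is that spots remain visible even when import is poor, because peroxisomes occupy only around a percent of the cell. Your ratio deals with that. Going from 90% to 70% imported triples the cytosolic signal and lowers the ratio nearly fourfold, which should stand well clear of ordinary variation among three cultures of 100 cells. Rich medium and oleate add some background, but they do so for all strains, and the knockout shows whether you can distinguish failure. Glycerol also supports growth without working peroxisomes, so you are unlikely to select only the cells that import well.

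The more serious limit is that sixteen hours allows a slow importer to catch up, especially as growth slows. A match would therefore not show that the motif is dispensable or that import runs at the normal rate. Equally, a defect might appear in another medium. Neither possibility affects your purpose, because the class will use the same stocks, induction and imaging, and needs only countable peroxisomes at that endpoint. A time course or second medium would spend your allowance without changing the decision.

Go ahead as planned. If the deletion matches its parent in both channels and the knockout shows diffuse GFP, record import as adequate under the class protocol and finish. If it is clearly more diffuse in either channel, supply the parent for the spare cultures.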